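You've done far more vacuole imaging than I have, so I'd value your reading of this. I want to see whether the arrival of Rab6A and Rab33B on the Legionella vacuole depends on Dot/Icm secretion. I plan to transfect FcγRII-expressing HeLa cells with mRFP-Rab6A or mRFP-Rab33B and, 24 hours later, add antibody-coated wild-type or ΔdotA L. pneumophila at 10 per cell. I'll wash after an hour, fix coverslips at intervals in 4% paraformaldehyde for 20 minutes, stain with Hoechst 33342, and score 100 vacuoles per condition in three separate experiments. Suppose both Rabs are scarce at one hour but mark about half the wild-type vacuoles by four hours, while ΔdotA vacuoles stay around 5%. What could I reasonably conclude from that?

I start with what vacuole scoring assumes in phagocytes, which is that both strains get inside. HeLa cells take up Legionella poorly, so could the negative ΔdotA vacuoles really be surface bacteria, which Hoechst also stains? To dilute 50% to 5%, about nine in ten would have to be outside, for the mutant alone. FcγRII and antibody coating provide uptake independently of Dot/Icm, so I find that unlikely.

I also wonder whether extra, tagged Rab behaves like the native protein. An N-terminal mRFP leaves the C-terminal prenylation site free, and both strains meet the same construct. Overexpression could shift the timing or percentage, but indiscriminate targeting should also mark mutant and early vacuoles. It would hardly create a tenfold difference that develops over time.

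I would conclude that tagged Rab6A and Rab33B accumulate on the vacuole between one and four hours in a Dot/Icm-dependent manner. Because ΔdotA bacteria follow the endocytic route, that dependence could reflect either direct recruitment by an effector or earlier Dot/Icm-driven remodelling of the vacuole. Your experiment leaves that open, but it answers the question you set.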